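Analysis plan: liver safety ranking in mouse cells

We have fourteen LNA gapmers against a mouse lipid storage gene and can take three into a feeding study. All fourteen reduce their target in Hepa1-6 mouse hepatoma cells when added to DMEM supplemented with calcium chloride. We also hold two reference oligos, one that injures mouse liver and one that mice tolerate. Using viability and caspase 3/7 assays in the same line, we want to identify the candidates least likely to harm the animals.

The ranking will rest on cells dosed in glucose-free galactose medium. Hepatoma cells supplied with glucose can make enough ATP by glycolysis to withstand mitochondrial injury, which appears to contribute to gapmer toxicity. Our existing medium could therefore pass a hepatotoxic candidate despite good uptake. Galactose makes the cells depend on oxidative phosphorylation, so death and caspase activation can show much more clearly.

**Media.** Each 50 mL will contain 43.55 mL glucose-free DMEM, 5 mL FBS (10%), 0.5 mL of 1 M galactose (10 mM), 0.45 mL of 1 M CaCl₂ (9 mM added) and 0.5 mL oligo or vehicle. A matched glucose medium will serve as the comparator. Low-glucose DMEM cannot replace the glucose-free base because it contains about 5.5 mM glucose.

**Exposure.** Candidates and both references will be titrated up to 3 µM. A pilot covering two to five days will identify the times that best separate the references. We expect toxicity from roughly 48 hours and cell loss by roughly 72, so earlier negatives will not count.

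**Calculation.** For each assay, the relative response will be (treated − background) / (oligo-free − background), using oligo-free wells with the same sugar and calcium. This allows for the effect of galactose on growth.

**Decisions.** A run will qualify only if untreated galactose cultures remain healthy and the references separate. The references will set our thresholds. Any candidate causing concentration-dependent viability loss or caspase activation in galactose will be flagged, whatever its glucose result. Follow-up will use propidium iodide for death and JC-1 for depolarization.

**Limitations.** The evidence for gapmers is narrow, and we cannot assume that it transfers to Hepa1-6. We will check further oligos with known mouse outcomes before trusting the ranking. The assay can miss immune-mediated injury, and caspase activity in culture does not establish apoptosis in the liver.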